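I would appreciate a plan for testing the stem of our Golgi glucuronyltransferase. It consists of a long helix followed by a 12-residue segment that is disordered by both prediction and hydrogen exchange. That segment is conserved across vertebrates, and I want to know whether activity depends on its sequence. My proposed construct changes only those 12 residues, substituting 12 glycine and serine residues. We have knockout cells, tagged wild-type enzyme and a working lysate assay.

Your construct is the right one to order. Keeping the same residue count becomes misleading when a flexible linker replaces a helix, because its maximum reach is more than twice as great. In that case you would try several lengths, including one about half as long, and interpret the best. Here the helix stays in place and the segment being exchanged is already disordered, so twelve for twelve approximately preserves the geometry.

1. Make the variant in the same vector and with the same tag as wild type. Check that the junctions leave the helix and catalytic domain intact.

2. Express both in the knockout cells, with empty vector to define background. Use independent transfections so that you can distinguish a modest defect from ordinary variation.

3. Measure the cellular product, then measure lysate activity within the assay's linear range and divide by enzyme abundance. Count any cleaved species likely to contain the complete catalytic domain, because leaving them out can overstate specific activity.

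4. Image each protein against Golgi and endoplasmic reticulum markers. Weak activity together with retention in the reticulum would suggest trouble with folding or transport.

5. Read the comparison directly. Full rescue means that these twelve native residues are dispensable for activity under your conditions. A consistent deficit supports a role for them, which you can then map with smaller substitutions. Neither outcome tells you whether the helix is needed.

6. If activity is normal, consider other reasons for the conservation. A cycloheximide chase will test stability, and co-immunoprecipitation of copies bearing different tags will test assembly.

Finally, confirm any rescue at close to endogenous expression before extending the claim to normal cells, since abundant enzyme can conceal a partial defect.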